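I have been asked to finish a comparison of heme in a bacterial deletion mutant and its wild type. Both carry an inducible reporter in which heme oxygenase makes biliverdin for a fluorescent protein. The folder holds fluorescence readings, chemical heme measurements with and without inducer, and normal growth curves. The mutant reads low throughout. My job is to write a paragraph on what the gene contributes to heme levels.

My first question is which of these cultures lacked the reporter, and none did. That matters because the reporter destroys heme. Promoters leak, so the uninduced cells may contain enough oxygenase to disturb the mutant differently from the wild type. The chemistry would faithfully confirm that disturbance, and growth could stay normal. Without the construct, the deficit might remain, vanish or become an excess.

I therefore need both genotypes with empty vector, grown beside the induced and uninduced reporter strains with the same medium, heme supply and harvest time. I will measure heme chemically, normalize to biomass, and calculate R = mutant heme / wild-type heme for each condition. Only the empty-vector R answers the question I was given.

To test dependence on the construct, I will estimate log(R with reporter) − log(R without reporter), with a confidence interval from biological replicates. Nobody can give me a reversal rate or correction factor from the thin evidence available. Until the new cultures are measured, my paragraph will say only that heme is lower in reporter-carrying mutant cells.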